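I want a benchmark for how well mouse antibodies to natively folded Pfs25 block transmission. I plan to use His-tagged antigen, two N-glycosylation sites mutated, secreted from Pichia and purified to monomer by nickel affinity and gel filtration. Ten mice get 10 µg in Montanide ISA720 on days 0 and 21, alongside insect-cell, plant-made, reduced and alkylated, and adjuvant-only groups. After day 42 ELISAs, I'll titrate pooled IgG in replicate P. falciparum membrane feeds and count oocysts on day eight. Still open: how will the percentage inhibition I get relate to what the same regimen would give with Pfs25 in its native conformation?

I first need to ask whether purified monomer means native protein. Pfs25 has four EGF-like domains and eleven disulfides, and yeast can secrete wrongly paired forms alongside the correct one. Nickel affinity won't separate these, and gel filtration mainly removes multimers, so some misfolded monomer could remain. How much would matter? If, as a rough pessimistic case, half were misfolded, each mouse would still get 5 µg of native antigen twice in a strong adjuvant. Antibody responses usually change less than proportionally with dose in that range. A large shortfall would probably require the native form to be a small minority, which is unlikely for secreted, monomeric Pichia material.

I also wonder about sugars, since mutating N-glycosylation sites doesn't prevent O-mannosylation. But one or two mannoses on some molecules would cover little surface and are unlikely to disrupt such a heavily cross-linked fold. They would have to obscure the main blocking epitopes on most molecules to defeat a polyclonal response, so I would set that aside.

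Then there is the readout. Concentrated IgG can drive oocyst counts close to zero and hide differences in potency, but your titration deals with that, provided it extends into partial inhibition.

I therefore expect the Pichia group to give about the same inhibition as natively folded Pfs25, with any shortfall modest and probably hard to resolve in membrane feeds. Oocyst reduction should be strong at high IgG concentrations, roughly 90% or more, and decline with dilution. The insect-cell and plant groups should be broadly similar if well folded, while reduced and alkylated antigen should give little blocking relative to adjuvant alone. It is a reasonable benchmark, best reported as the IgG concentration giving 50% or 80% reduction in oocyst numbers.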